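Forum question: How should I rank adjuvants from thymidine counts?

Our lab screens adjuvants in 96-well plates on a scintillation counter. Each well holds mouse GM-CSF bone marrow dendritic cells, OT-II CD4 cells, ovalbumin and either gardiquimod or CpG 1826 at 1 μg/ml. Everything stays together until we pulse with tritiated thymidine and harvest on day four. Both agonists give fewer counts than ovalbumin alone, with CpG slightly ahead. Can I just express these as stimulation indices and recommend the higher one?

Best answer: That index would mix stimulation with suppression. TLR7 and TLR9 agonists make these dendritic cells release both nitric oxide (NO) and prostaglandin E2 (PGE2), which arrest and can kill T cells, whichever instrument you use. Blocking NO synthase alone recovers very little. You need to cross it with cyclooxygenase inhibition.

1. Plate about 1×10^4 dendritic cells and 5×10^4 T cells per well. Test vehicle and each agonist with and without 25 μg/ml ovalbumin.
2. From setup, run every condition in four arms: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both drugs. Expect substantial rescue only with both.
3. Add a series with 0.1 μM cognate peptide and no inhibitors. It can separate agonists that all extinguish the protein response.
4. On days three to four, take supernatant from a nonradioactive duplicate plate. Measure nitrite by Griess assay, and PGE2 and IFN-γ by ELISA. If rescue is partial, titrate the drugs against the remaining nitrite and PGE2.
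5. Read thymidine uptake on day four. Obtain live counts and the dead CD4 fraction from the duplicate, including antigen-free wells, since TLR7 stimulation can kill without antigen.
6. Divide each agonist's counts by the ovalbumin-only counts from the same arm, because the drugs lift that baseline too.
7. Report the double-inhibitor ratio as stimulation with suppression relieved. Separately report the solvent ratio, mediators and death as suppression.

Do not simply recommend the winner after rescue. The agonist with milder suppression and less NO and PGE2 without drugs may expand T cells better in mice. Evidence for that link is thin and correlative, so check it.

Culture 5×10^3 T cells with 1×10^5 dendritic cells for two weeks, refreshing the medium, and add congenic reference cells at harvest. The count is (target events ÷ reference events) × reference cells added. Then compare immunised mice around day eleven. Keep the inhibitors as assay tools only.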